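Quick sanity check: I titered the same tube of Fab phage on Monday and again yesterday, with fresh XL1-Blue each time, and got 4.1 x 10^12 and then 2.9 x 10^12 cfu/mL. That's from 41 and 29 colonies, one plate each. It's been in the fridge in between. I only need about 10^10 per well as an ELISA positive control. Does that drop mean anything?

No, those titers are effectively the same. Counting error alone is roughly the square root of the count, so your plates read 41 plus or minus 6 and 29 plus or minus 5. A gap that size is unremarkable even before you add dilution error and different batches of cells.

Call the stock about 3.5 x 10^12 cfu/mL and use 3 µL per well for 10^10. For easier pipetting, add 30 µL to 970 µL of blocking buffer on the day and use 100 µL per well. There's no need to titer again.

The tube should be fine in the fridge for a few weeks. Displayed Fab tends to deteriorate before infectivity does, so the ELISA signal is the better guide to its condition. If you'll need this control for months, freeze single-use aliquots at -80°C in 15% glycerol.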